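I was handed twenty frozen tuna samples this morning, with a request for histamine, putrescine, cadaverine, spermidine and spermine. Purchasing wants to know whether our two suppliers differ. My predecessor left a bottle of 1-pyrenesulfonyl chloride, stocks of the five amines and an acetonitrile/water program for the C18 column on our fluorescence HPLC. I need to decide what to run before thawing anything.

My first instinct is to inject a mixture and name five peaks, but with this label I could have seven. The four linear amines should contribute one each. Histamine can contribute three, far apart, all carrying two labels and having the same mass. Pushing the reaction harder would therefore be no cure. The evidence is slim, so I need my own peak map.

I'll label for 15 minutes at 60 °C and about pH 9.6, using a few hundredfold reagent excess, and stop with proline. Letting the pH reach 10 would cost signal. The detector goes to 350 nm excitation and 486 nm emission. Histamine does form an excimer, though even its total response may be several times weaker than putrescine's.

The essential job is running each amine on its own beside a reagent blank. I'll inspect the traces from start to finish, requiring each candidate to grow with concentration and emit as an excimer. Two histamine peaks will probably come early enough to look like dirt. If the mass spectrometer is free, I'll check for the protonated product near m/z 640, as opposed to 376 with one label missing.

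The third should sit just behind cadaverine. I'll alter the gradient until their resolution is at least 1.5, or tuna rich in histamine could look rich in cadaverine. Then my histamine response is the sum of all its confirmed areas, in every calibrant and extract. Any single area would mislead me if the proportions moved.

Next I'll compare slopes for spiked tuna and pure solutions. Fish can cut histamine's response by more than half, and I can't trust 1,7-diaminoheptane to compensate. Unequal slopes mean standard addition before extraction, with concentration equal to intercept divided by slope.

Finally, I'll spike fresh portions independently and report their recovery alongside the supplier comparison, since calibrating in tuna may still leave histamine low.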